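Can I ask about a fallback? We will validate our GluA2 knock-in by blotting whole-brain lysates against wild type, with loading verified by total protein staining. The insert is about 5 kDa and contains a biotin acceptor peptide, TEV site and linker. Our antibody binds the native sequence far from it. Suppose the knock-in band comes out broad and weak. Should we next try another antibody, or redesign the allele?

Underloading would be the first suspect, but your protein stain will deal with that. It won't show whether an altered molecule and its original give the same signal per copy. Controls that leave the alteration in place leave that assumption untested.

In GluA2, this insert can turn a normal amount of receptor into a smeared, apparently depleted band. The explanation is unknown, and neither a distant epitope nor a wider densitometry box establishes equal detection. You could end up rebuilding a sound mouse.

Try removing the tag first. Make fresh lysates without SDS, heat or cysteine-alkylating inhibitors, and divide both genotypes into TEV and mock reactions. Begin at one part enzyme to fifty parts protein by mass, for an hour at 30°C, and push on until no tag signal remains on the receptor. Run the four conditions together and judge abundance from the cleaved samples. Consider redesign only if those stay low and immunostaining confirms it.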